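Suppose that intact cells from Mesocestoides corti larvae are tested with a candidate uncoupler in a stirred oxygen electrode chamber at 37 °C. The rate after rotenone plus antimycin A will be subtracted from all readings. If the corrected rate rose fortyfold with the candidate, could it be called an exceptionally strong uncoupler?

Model answer. A fold change is only as sound as its denominator, and this one depends on how much an inhibitor removes. If little is removed, even a modest rise looks enormous. Fortyfold might therefore reflect a feeble response to the final injection, and overstate the candidate's effect.

Intact Echinococcus multilocularis germinal layer cells offer a warning. They can respond to uncouplers but not to this inhibitor pair, so their remaining consumption cannot be taken as non-mitochondrial. With one laboratory's evidence and no known cause, that justifies only a check in another tapeworm.

Compare the inhibitors with vehicle, using stocks verified on mammalian cells. A clear plateau would justify the correction. Without one, skip the subtraction and calculate (after − before) / before around the candidate's addition, following oligomycin. Compare this with separate FCCP and DMSO runs, and call it uncoupling only if TMRE staining also shows a loss of membrane potential.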